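A hasty reader, seeing equally little virus recovered from coated and bare steel, would call the coating useless. However, long wet contact with steel alone can sharply reduce the recovery of some viruses. Both surfaces may be active, as a comparison with inert plastic would reveal.

Similarly, an anti-infective drug may barely outperform its solvent in mice, because mixtures of DMSO and polyethylene glycol can themselves curb bacteria and inflammation. Saline-treated animals expose the solvent's contribution. Each control does some of the treatment's work, and the treatment loses the credit.

Exercise

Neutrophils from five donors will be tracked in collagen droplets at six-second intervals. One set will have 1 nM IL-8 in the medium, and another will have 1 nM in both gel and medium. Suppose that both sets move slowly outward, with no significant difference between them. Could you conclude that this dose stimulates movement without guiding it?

Solution

No. The only reference contains the active substance, so it may share the very response being tested. The second set corresponds to the steel or the solvent, and outward movement to the loss of virus or relief of disease.

Adding equal amounts does not ensure that a gradient is absent. Neutrophils can drift slightly outward under these conditions, possibly because collagen adsorbs attractant and lowers its free concentration inside. The evidence is thin and the explanation untested, but both sets could be following gradients, in which case subtraction removes real chemotaxis.

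Repeat with two more conditions for every donor. Droplets without IL-8 should have near-zero outward velocity; subtract their value from the medium-only result, with a confidence interval across donors. Droplets with IL-8 only in the gel should show inward movement if direction follows the attractant. Use the equal condition to estimate the increase in speed over IL-8-free droplets, and report its drift separately.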